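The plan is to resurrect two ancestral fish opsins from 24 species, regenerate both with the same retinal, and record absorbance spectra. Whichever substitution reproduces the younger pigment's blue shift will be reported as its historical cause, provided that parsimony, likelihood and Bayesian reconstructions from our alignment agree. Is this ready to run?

Chromophore differences can shift spectra, but we use one retinal throughout. I'm less comfortable that our three confirmations consume identical input, since a flaw there can carry them all to one wrong answer. Antibodies from different suppliers can likewise agree on a false band, probably because they recognise overlapping regions.

Our overlap is the 24 species. In enzymes, sparse sampling can collapse later convergent gains into one ancient substitution, and I suspect that opsins are vulnerable too. We could get the ancestral colours right, reproduce the shift, and still credit a change that happened much later.

The plan needs another step. I'll collect all usable opsin homologs, especially from early-branching descendants and close outgroups, and rebuild the tree and both ancestors. A real change on this branch should keep its placement as sequences are added. I'll test the revised candidates in the revised older pigment, and claim only sufficiency until their timing holds.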